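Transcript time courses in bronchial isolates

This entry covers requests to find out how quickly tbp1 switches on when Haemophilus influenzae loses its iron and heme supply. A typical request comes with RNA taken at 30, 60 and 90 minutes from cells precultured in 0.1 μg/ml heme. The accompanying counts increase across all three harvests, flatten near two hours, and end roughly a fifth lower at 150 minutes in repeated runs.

1. Treat the whole series as unverified. Growth during collection seems reassuring, but RNA can fail before viability does. How early this begins is unknown, so deleting the last point cannot validate the others.
2. Correct the preculture first, because inadequate heme reserves are the likely cause. Try 2 μg/ml beside 0.1 and 1, growing each for two hours at 37°C in brain heart infusion plus 10 μg/ml NAD.
3. Remove external heme with one wash in PBS containing 0.1% gelatin. Transfer about 2 × 10⁷ CFU/ml to heme-free broth with NAD and 150 μM deferoxamine, which binds iron.
4. Count every 30 minutes until an hour past the final harvest, so delayed losses are visible.
5. Require consistent RNA and transcript yields among independent cultures from 30 minutes onward, since erratic early values distort the apparent onset.
6. Repeat the time course using the least heme that preserves viability, consistency and regulation. To show that starvation still works, hitA, tbp1 and hxuC must rise, then fall on resupplying iron and heme, while ompP2 stays flat.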